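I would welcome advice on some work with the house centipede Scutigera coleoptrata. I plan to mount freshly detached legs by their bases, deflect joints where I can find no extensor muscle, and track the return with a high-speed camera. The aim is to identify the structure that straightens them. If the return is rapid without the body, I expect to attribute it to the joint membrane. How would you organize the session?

Organize it around single joints. A leg separated from the body can still contain hemolymph, so its recoil cannot tell you whether tissue or fluid pressure is responsible. Lithobius forficatus and a Spirostreptus millipede look alike in that test, although only the centipede's joints extend once cut free.

Keep your specimens in 1× PBS and use a few matched deflections per stage. Record the leg on the body, off the body, and with the coxa removed. Now sever the two segments flanking your chosen joint halfway along, and keep mounting glue away from the openings. Rapid recoil in this piece establishes elasticity, because pressure has nowhere to build. It still leaves room for hydraulic help in the intact leg, as squeezing the basal segments extends even the elastic legs of Lithobius.

For each joint that recoils, cut the membrane from the ventral side until only the dorsal hinge remains, then deflect it again. This nearly abolishes extension in Lithobius. If your joint also loses its recoil, attribute the recoil to the membrane. If it stays fast, examine the hinge next.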